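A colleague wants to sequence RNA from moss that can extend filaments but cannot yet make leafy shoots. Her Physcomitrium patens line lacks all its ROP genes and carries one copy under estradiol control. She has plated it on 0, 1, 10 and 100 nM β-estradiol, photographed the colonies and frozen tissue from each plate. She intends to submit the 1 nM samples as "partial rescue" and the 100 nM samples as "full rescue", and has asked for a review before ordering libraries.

Hold the order and choose the samples from a new series concentrated below 1 nM. With XVE/LexA induction, the whole progression from null to nearly normal growth can fit between her first two plates, with a doubling of dose separating one state from the next. She could be paying to sequence the same state twice.

1. Prepare 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. The low range rests on one construct in one laboratory, so recentre in twofold steps if her transitions lie elsewhere.

2. Preculture on about 1 nM, since ROP-null tissue yields no protoplasts. Regenerate protoplasts for two days and transfer them to the series. Confirm that solvent-only colonies revert to the null form and that wild type is unaffected by the doses.

3. At five days, score cell shape, subapical cell length and caulonema frequency. Move colonies to ammonium-free medium at the same doses and score gametophores at four weeks. Add liquid cultures if possible, because thresholds can be lower there.

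4. Compare 5 nM with 1 µM before calling any response maximal or failed. Some lines need the higher dose. If it adds expression or rescue, titrate between 1 nM and 1 µM.

5. Divide transgene transcript abundance by the summed wild-type abundance of all ROP genes. A plateau can fall well short of that total. Another insertion can overshoot enough to impair growth, so check expression before giving poor colonies more inducer.

6. Rank the processes by the lowest dose that restores each. RT-qPCR may not separate low doses that give plainly different plants. Compare with partial knockouts, remembering that excess caulonemata can signal incomplete rescue.

She should then sequence tissue from a dose giving tip growth without gametophores, alongside tissue from the dose that best matches wild type.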